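Can identical treatment be unfair? A yeast polysaccharide binds an immune protein better than its oxidised form does, but standard buffer exaggerates the gap. Extra calcium helps only the oxidised form, possibly by screening its charges.

Similarly, a drug embedded in acid-resistant polymer can release well in standard intestinal test fluid, yet poorly at acidities that hardly affect its crystalline counterpart. In both cases, the default flatters one candidate.

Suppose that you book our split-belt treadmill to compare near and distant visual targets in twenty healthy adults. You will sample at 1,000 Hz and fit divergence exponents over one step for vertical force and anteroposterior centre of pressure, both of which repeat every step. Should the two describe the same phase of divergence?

Here too, unlike candidates share a default that may suit only one. The window, like the buffer, is that default. It covers most of the vertical rise but only the beginning of the anteroposterior one, so a fitting difference could pass for a gaze effect peculiar to one signal.

Despite their shared period, vertical force bends after about 0.5–0.75 stride, while anteroposterior pressure position bends even later than the mediolateral signal's 1.5–2 strides. We recommend plotting each log divergence curve to its plateau and fitting between 10% and 90% of its total rise. The evidence is limited, so inspect every fit, and reject this rule where a prolonged, gentle climb provides most of the height.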